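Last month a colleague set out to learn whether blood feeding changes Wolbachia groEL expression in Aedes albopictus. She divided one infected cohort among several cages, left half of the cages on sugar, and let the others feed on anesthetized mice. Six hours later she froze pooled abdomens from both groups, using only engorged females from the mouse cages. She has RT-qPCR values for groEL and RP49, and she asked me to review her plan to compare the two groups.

A comparison of blood with sugar can mislead when the meal is assembled from heat-inactivated serum or plasma. Heating disables components that normally remain active in the midgut, so it can alter host expression and hide a Wolbachia response. Such an experiment needs a matched unheated group before it can support a claim about blood.

Her mosquitoes drank directly from living mice. Nothing in that meal was heated, so her two groups already provide the comparison she needs, and a heated group would answer a question she has not asked.

I told her to proceed as planned. She should confirm that RP49 is stable across the groups, subtract its Ct from the groEL Ct for each pool to obtain ΔCt, and calculate 2^−ΔCt. She should then estimate the difference between blood and sugar with a confidence interval, respecting which pools shared a cage. She can report this as the effect of feeding on mice at six hours. DNA qPCR would tell her whether any rise reflects more bacteria or more transcription.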